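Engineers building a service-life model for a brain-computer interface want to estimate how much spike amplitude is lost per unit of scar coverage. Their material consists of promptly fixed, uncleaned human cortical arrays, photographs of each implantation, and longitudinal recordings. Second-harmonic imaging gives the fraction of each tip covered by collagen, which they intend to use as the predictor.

First compare vessels in the attached tissue with those photographed on the cortex before insertion. The reason follows from how a tip acquires collagen.

Scar can grow during implantation. Native pia can also cover a tip, either because it was never pierced or because it moved there later, for example at removal. Both generate second-harmonic signal. For each tip, therefore,

C = F + P − B,

where C is measured coverage, F is scar coverage, P is pial coverage, and B is their overlap. Using C as F assumes that pia adds nothing, yet C can approach one while F is zero. Removing vessel pixels cannot remove P, since the intervening membrane is collagenous.

Separating the terms requires a feature that predates implantation, and pial vessels supply one. Acquire tiled stacks of the entire uncleaned array, and inspect base, shanks, and tips from the side. Trace vessels from the tip side. Transfer the grid from the placement photograph to the pre-insertion photograph. Because camera and microscope face opposite ways, mirror the traces before overlaying them. Agreement indicates pia. This inference has had little testing, so confirm that translation and rotation worsen it.

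Identity does not establish position during use, which requires the matched electrodes' recordings. Large spikes imply nearby neurons, supporting penetration and later displacement. Check late sessions, because meningeal growth can lift the device. Poor recordings have many causes and decide nothing.

Finding P above zero also does not make F zero. Stain nuclei and seek highly cellular collagen extending from the base along shanks without clear vessels, a pattern suggestive of scar.

Finally, label each electrode's adherent tissue pial, probably fibrotic, or unresolved. Exclude pia from the predictor and fit amplitude loss with and without unresolved electrodes. Where vessels or photographs are missing, report only collagen-rich adherent tissue of undetermined origin and in vivo position.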